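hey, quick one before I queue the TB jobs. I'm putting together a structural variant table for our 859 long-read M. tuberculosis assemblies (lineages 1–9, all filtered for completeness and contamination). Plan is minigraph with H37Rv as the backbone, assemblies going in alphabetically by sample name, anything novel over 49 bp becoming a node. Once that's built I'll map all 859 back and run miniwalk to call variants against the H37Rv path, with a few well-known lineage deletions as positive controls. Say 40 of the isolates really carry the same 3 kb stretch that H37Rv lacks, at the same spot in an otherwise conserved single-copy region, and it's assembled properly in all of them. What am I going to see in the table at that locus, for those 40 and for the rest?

Let's follow the locus through the build. We start with H37Rv joining the two flanks directly. When the first carrier arrives, its conserved, single-copy flanks anchor cleanly, and the 3 kb, far above the size threshold, becomes an alternative branch. The other 39 then align through that branch.

Could alphabetical order matter? It determines whose copy supplies the node sequence, so small differences among carriers won't be represented. To split the call, we would need structural differences of about 50 bp or more, which the same stretch at the same spot doesn't provide. Because we map everyone back to the finished graph, early and late samples get the same choice of paths. A short repeat at the junction could shift the reported coordinate slightly, but carriers sharing a path would shift together.

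So we should see one insertion of about 3 kb relative to H37Rv, at the same position in all 40, with the other 819 showing the reference allele wherever their assemblies span the locus. In per-sample output, those will simply have no variant there. Even if the stretch is ancestral and was deleted on the way to H37Rv, our table will label it an insertion.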